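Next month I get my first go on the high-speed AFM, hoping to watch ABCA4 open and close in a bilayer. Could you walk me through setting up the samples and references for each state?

I would start with ABCA4 reconstituted into liposomes and spread on mica, establishing references before attempting movies of turnover. Try a DOPC-rich mixture with 20 to 30% PE at lipid-to-protein weight ratios of about 2 to 10, and confirm retinal-stimulated ATPase activity first.

Put 2 µL on freshly cleaved mica for 10 to 20 minutes in HEPES buffer with 150 mM NaCl and 5 to 10 mM MgCl2, then rinse without drying. Identify orientation by height: the extracellular domains form a tall projection, while you want the shorter cytoplasmic face upward.

Use apo protein as the open reference. For the closed one, try both the double catalytic glutamate mutant with 2 mM Mg-ATP and wild type preincubated with Mg-ATP and 1 mM orthovanadate. Depending on the transporter, a mostly closed mutant can still reopen as quickly as wild type, and vanadate can leave most molecules open. Film each for a few minutes, and choose by how many molecules are closed and how long they stay closed. Wild type with AMP-PNP is the fallback, though closure may be incomplete. Add ADP for the post-hydrolysis comparison and image a protein-free bilayer. Keep nucleotides and any vanadate in the bath throughout.

For cycling, image wild type before and after adding ATP, then add about 40 µM all-trans-retinal under dim light. Start at 5 to 10 frames per second with short, soft cantilevers, 1 to 2 nm free amplitude and a setpoint near 90%.

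Check that your references are distinguishable first, because the regulatory domains keep the NBDs close and movements may be small. If mica immobilizes the domains or the contrast is poor, try nanodiscs lying sideways for a profile view.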